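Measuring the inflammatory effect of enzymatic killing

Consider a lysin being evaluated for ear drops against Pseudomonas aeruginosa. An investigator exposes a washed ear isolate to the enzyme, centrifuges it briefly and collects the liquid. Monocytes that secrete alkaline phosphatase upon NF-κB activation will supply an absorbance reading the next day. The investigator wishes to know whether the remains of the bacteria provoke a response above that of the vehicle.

The activity in such liquid is not necessarily filterable. A severalfold response can vanish after passage through a 0.22 µm membrane, conceivably because it resides in lysin-bound aggregates. The primary measurement is therefore made without filtration. Sterility is established by plating 100 µL after neutralizing the enzyme, and no colonies may appear on incubation at 37°C for at least a night. Since the generality of this effect is unknown, a filtrate of the same preparation is assayed in parallel. A weaker response there indicates loss during handling, and the unfiltered reading stands.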